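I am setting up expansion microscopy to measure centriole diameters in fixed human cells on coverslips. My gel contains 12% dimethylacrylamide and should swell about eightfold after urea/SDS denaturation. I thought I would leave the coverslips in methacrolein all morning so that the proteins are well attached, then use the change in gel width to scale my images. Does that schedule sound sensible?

Give them just 7–10 minutes in 0.1% methacrolein at 37 °C, before adding any gel solution. In at least one human cell type prepared your way, that is when centrioles expand most. Twenty minutes costs around 15% of their diameter and three hours costs a third, a loss that gel width won't reveal.

Denaturation influences size too, so verify that distal acetylated-tubulin rings, viewed end-on and divided by the gel factor, are about 193 nm across. For your first run, set a timer for eight minutes.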